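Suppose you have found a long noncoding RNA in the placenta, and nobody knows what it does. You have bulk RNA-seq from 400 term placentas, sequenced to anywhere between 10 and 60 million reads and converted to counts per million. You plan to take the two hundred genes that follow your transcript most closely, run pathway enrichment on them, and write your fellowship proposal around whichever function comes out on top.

That pathway is only as trustworthy as the neighbour list, so ask what else could make genes move together. Dividing by total counts assumes that doubling the library doubles every gene. For many genes, it doesn't. If log count has slope b against log library size, division leaves slope b−1. Even a perfectly flat gene acquires a downward trend. Your transcript then attracts neighbours with matching trends and loses real partners with opposite ones. This can happen within one plate, beneath a beautiful PCA plot.

So, after normalizing, take each gene's Spearman correlation with the log of the filtered raw total. With 400 samples, about 95% should sit within ±2/√400, which is ±0.1. Look at both tails, and plot your own transcript.

If dependence appears, give each gene its own correction. Use RUV-III with pseudo-replicates if you can form homogeneous biological groups. Otherwise, regress each gene's log expression on log library size and keep the residuals. Either can erase biology confounded with library size. Then rebuild the list, and only then run enrichment.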